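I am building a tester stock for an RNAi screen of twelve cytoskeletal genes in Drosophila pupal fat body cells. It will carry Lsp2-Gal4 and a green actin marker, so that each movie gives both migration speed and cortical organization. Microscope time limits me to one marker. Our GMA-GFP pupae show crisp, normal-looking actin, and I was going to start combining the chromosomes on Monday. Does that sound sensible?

Build the stock with LifeAct-GFP instead. Under Lsp2-Gal4, it leaves the speed of these cells without significant change, whereas GMA-GFP and Utrophin-GFP both perturb it. Utrophin-GFP visibly disrupts actin, but GMA-GFP changes movement without those abnormalities, so your crisp pictures cannot validate it, and neither can its previous use in fat body. A shifted baseline matters when real hits may change speed by only 15%. Put the same LifeAct-GFP insertion in every knockdown and control, and describe your speeds as those of reporter-expressing cells, since a small effect remains possible.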